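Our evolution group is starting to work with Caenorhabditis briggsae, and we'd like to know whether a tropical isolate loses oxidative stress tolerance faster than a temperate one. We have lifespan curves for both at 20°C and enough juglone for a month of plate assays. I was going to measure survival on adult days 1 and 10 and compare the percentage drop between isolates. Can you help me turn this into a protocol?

Most people would begin as you have, by scaling everything to day 1. In C. elegans, however, juglone resistance can rise until about day 3, and day 1 adults can fare worse than day 12 adults. If your isolates strengthen on different schedules, you could mistake that for a difference in aging. Results are mixed even among C. elegans labs, so check whether this happens in your species.

Pilot a dose that spreads deaths across several hourly checks. Time each isolate from its own final molt, and arrange for days 1, 3, 5, 8 and 12 to share a fresh batch of plates. Use at least twenty animals per age and isolate in each of three biological replicates. If you block internal hatching with FUdR, repeat the early ages without it.

Locate each isolate's peak, then compare the proportional loss per day afterward. Repeat with heat and chronic paraquat before claiming a general difference in tolerance. An early rise could come from stronger defenses or from reduced uptake, an untested possibility, and survival alone cannot separate them.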